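Immobilizing enzymes on lignin: start with dense functionalization

When immobilizing enzymes, it is usual to keep reactive groups sparse to limit distortion from multipoint attachment. For a lysine dehydrogenase on aldehyde-functionalized lignin, this backfires: sparse aldehydes give far less recovered activity than dense ones, although nearly all the enzyme binds either way. Reading high uptake as covalent attachment is also unsafe, because lignin can adsorb most of an enzyme reversibly with its aldehydes quenched.

Start at about 1.5 mmol/g aldehyde. For this dehydrogenase, expect roughly thirty times the activity of sparse lignin, though still only a small fraction of the free enzyme's. For covalent attachment, shake 0.5 g lignin with 5 mL enzyme (0.5 mg/mL in 100 mM sodium carbonate, pH 10) for 3 h at 25 °C. Filter, then reduce with 5 mL sodium borohydride (1 mg/mL) for 1 h. To measure background adsorption, reduce a separate portion before adding enzyme.

For two- to threefold more activity, coat the lignin with polyethyleneimine (PEI), which binds enzyme reversibly. Incubate 0.5 g with 5 mL branched 60 kDa PEI (10 mg/mL in 100 mM bicarbonate, pH 10) for 16 h, then filter, reduce as above and wash. Bind 5 mL enzyme (0.5 mg/mL in 10 mM phosphate, pH 8) for 1 h at 25 °C. Grafting glucosamine instead, followed by reduction and periodate oxidation to create new aldehydes, also improves recovery and keeps attachment covalent.

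Proteins can unfold on hydrophobic surfaces, so one possible explanation is that the exposed backbone inactivates the enzyme, and that dense groups or coatings lessen this contact. Alternatively, lignins of different aldehyde density may differ in porosity, and PEI may simply bind more gently. The recipes work on this lignin whichever explanation is right.

The density effect is established for the lysine dehydrogenase Gs-Lys6DH on terephthalic aldehyde-functionalized birch lignin, between 0.44 and 1.89 mmol/g. PEI gains and background adsorption extend to the transaminase HeWT. Recovery still trails conventional supports, and some enzymes remain almost inactive even on PEI.

For other enzymes and hydrophobic carriers, do not assume sparse is better. Bind equal enzyme loads to low- and high-density carrier, assay the washed solids and keep the more active one.

By default, use densely functionalized lignin coated with PEI, and judge preparations by recovered activity rather than uptake.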